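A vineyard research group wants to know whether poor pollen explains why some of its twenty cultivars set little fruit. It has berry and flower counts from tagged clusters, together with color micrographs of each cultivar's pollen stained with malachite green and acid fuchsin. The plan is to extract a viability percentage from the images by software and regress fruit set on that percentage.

The regression depends on what the software counts. Suppose a sample contains V viable and A aborted grains, so its true viability is p = 100V / (V + A).

All grains appear in the red channel. With a minimum area low enough for the small aborted ones, the red count is R = V + A.

Cytoplasm appears in green. In certain cultivars, so do small stained blobs beside viable grains, probably cytoplasm released during staining, which red does not register. If the same low minimum admits f blobs per viable grain, then G = V + fV, and

100G / R = p(1 + f).

Sample size has canceled, so further imaging cannot help. Because f varies among cultivars, points move unequally along the regression's horizontal axis. A cultivar with p = 40 and f = 0.25 looks identical to one with p = 50 and no blobs.

We therefore need f near zero with R unchanged. Aborted grains are needed only in red, which leaves the green minimum free to rise. The procedure follows from this.

1. Examine every cultivar's raw images for blobs.
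2. Threshold the two channels separately, then dilate, fill holes, erode, and apply a watershed.
3. Measure visually classified blobs, aborted grains, and viable grains across cultivars.
4. Place the red minimum beneath the smallest aborted grains and the green minimum just beneath the smallest viable grains. Allow wide circularity and maximum area limits.
5. Accumulate about 1,000 grains per sample, at roughly 30–280 per image, and compute 100G / R from the sums.
6. Verify on overlays that green objects are whole grains present in red, and compare with manual percentages within cultivars.

The bias derived here is arithmetic, and its real size must be found by recounting at both green minimums and inspecting the lost objects. If blobs rival viable grains in size, use manual counts or test matching green objects to red ones. Then fit the regression, remembering that stained grains do not necessarily germinate.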